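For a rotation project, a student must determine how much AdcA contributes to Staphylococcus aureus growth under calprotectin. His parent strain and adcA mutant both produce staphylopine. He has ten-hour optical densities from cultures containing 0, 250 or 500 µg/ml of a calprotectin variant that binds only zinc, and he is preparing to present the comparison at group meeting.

**1. Would a defect here imply one under native calprotectin?**

It would not. Metals that the variant leaves free seem to hinder staphylopine-mediated zinc uptake, so AdcA can become important where it was dispensable.

**2. What should he measure instead?**

He should use wild-type protein and calculate 1 − R(mutant)/R(parent) per dose, where R is blank-corrected density with protein divided by density without.

**3. What do his current readings describe?**

They describe AdcA's role when other metals remain accessible. Evidence on how far the answers diverge is sparse, so he should compare them directly.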